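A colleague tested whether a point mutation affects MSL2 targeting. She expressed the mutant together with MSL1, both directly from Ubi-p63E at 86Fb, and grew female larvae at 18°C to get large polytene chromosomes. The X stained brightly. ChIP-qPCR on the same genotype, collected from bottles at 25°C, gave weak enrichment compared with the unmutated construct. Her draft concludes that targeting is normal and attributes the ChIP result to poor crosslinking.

The draft should not dismiss the ChIP yet, because the two sets of larvae may contain different amounts of MSL2. With this promoter and site, cool rearing can raise both MSL2 and its stabilizing partner MSL1. Anyone used to GAL4/UAS would expect the opposite. Surplus protein could let a poorly targeting mutant stain well, in which case the ChIP is reporting a real defect.

The essential revision is to make spreads from mutant and control larvae grown at 25°C with equal transgene copies. If only the mutant loses X staining, the claim of normal targeting fails.

She should also blot female glands from several separate cultures at each temperature, probing both proteins and including wild-type males and a twofold dilution series. Dividing the normalized cold signal by the normalized warm signal gives R, and a confidence interval for log R above zero indicates an increase. This needs measuring because the effect has narrow support and may differ for her mutant. An R near one would send her back to other explanations, including crosslinking.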